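# Detergent washing of bacterial selenium nanoparticles

## Is a mild detergent gentler on the particles?

Not necessarily. On spherical, octanol-purified particles, 2% Triton X-100 (27°C, 20 minutes) removes less of the natural lipid-rich cap than 10% SDS (100°C, 30 minutes), yet can aggregate them more. After Triton and two water washes, hydrodynamic diameter rises and aggregates appear, usually with little protein or carbohydrate loss. SDS removes protein and usually carbohydrate. Either can remove lipid.

SDS does not reliably preserve size either. Even for the same strain, diameter may show no significant change, or grow stepwise with cap loss, by about half after 30 minutes of boiling. The reason for this conflict is unknown. Even when diameter holds, SDS usually weakens the negative zeta potential and can raise polydispersity.

## Why do particles aggregate after Triton, and where?

Triton may damage a stabilizing inner layer, but this has not been shown. Alternatively, repeated pelleting may clump particles unless leftover SDS protects them, so avoiding Triton might not prevent clumping.

Growth after Triton occurs with particles from both Gram-positive and Gram-negative bacteria. It is not established for other purification methods, other Triton concentrations or chemically capped particles.

## How do I measure what a wash has done?

Measure aggregation and cap composition separately, because the amount of cap removed does not predict whether Triton or SDS aggregates particles more. Measure diameter, polydispersity and zeta potential by light scattering in water. Confirm aggregates by electron microscopy across several fields, since clusters and single particles can coexist.

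For composition, first separate detached material at 16,000 g for 20 minutes and resuspend the pellet in water. These assays are workable with 0.3–0.6 mg of particles per sample:

- Assay carbohydrate directly on particles with phenol-sulfuric acid at 490 nm. Add chemically made selenium nanoparticles to the sugar standards to match each sample's background absorbance.
- For protein, spot particles on paper, rinse in methanol, stain with Coomassie, destain, and read the eluted dye at 595 nm against albumin.
- Extract lipid with 2:1 chloroform:methanol and run a sulfo-phospho-vanillin assay at 540 nm against oleic acid. This misses saturated fatty acids, underestimating total lipid.

Express each component per milligram of dry particles.

## Which wash should I use?

Results differ between labs, so check your particles.

Compare untreated particles with identically washed water-only, Triton and boiling SDS portions. If water-only particles grow, adjust pelleting and resuspension first. If a detergent further worsens diameter, polydispersity or zeta potential, adjust or avoid it where stability matters. Otherwise use it, but still assay the cap. If you cannot check, skip both detergents when size or an intact cap matters.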